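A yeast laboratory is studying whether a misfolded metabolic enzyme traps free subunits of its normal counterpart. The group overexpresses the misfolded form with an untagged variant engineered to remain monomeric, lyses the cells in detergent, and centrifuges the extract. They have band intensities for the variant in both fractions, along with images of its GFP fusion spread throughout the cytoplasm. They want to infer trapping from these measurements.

Centrifugation collects both trapped subunits and independently insoluble ones, so one band cannot distinguish them. The second source can be large: untagged SOD1 monomer F50E/G51E, almost native after purification, pellets comparably to aggregation-prone A4V after 48 hours of HEK293FT overexpression, although its human fluorescent fusions appear soluble.

Whether this enzyme behaves similarly is unknown, and images cannot decide. Therefore, fractionate the untagged variant expressed alone under matching conditions. Calculate pellet signal over supernatant signal, alongside normal and aggregating standards. Only a near-normal baseline makes appearance in the pellet a usable indicator of trapping.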